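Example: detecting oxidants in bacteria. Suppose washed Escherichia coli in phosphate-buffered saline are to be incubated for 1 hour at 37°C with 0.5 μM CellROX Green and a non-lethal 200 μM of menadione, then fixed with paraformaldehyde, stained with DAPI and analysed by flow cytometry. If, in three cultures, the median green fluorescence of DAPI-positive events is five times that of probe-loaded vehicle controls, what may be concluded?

The question is whether anything besides probe oxidation could give you a fivefold rise. Menadione does more than redox cycle: it reacts with thiols and could alter autofluorescence or dye retention. However, its own green fluorescence is negligible, and a non-lethal dose is unlikely to increase loading fivefold. Menadione-treated cells without probe would check the background directly.

Washing into PBS removes the carbon source, which limits the reducing power needed for redox cycling. Cells retain some endogenous metabolism, though, and this limitation would tend to shrink the response. Starvation also makes substantial growth or extra DNA, which the oxidised dye binds, unlikely within an hour.

The solvent, paraformaldehyde and DAPI could each change the background or brightness, but your controls share them all, and CellROX Green tolerates fixation. They would need to act very differently on treated cells to explain the result, which is improbable if scatter and DAPI profiles are similar.

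You can reasonably conclude that menadione increased intracellular oxidation of the probe, consistent with increased reactive oxygen species under these conditions. The result does not identify the oxidant or mean that its concentration rose exactly fivefold.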